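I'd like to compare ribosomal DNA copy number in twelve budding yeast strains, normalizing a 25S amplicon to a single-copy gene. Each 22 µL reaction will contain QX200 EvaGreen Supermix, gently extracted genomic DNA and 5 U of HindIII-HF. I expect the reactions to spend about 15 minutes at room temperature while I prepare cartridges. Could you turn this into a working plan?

Your only digestion step takes place in EvaGreen Supermix at room temperature, where that dose of HindIII-HF leaves genomic DNA largely uncut. The enzyme works in its own buffer, but something in the cool mix seems to restrain it. With rDNA, many joined repeats would enter a single droplet, probably making the arrays look much too short.

First, search your repeat sequence for ScaI sites. You need a cut in every unit and none in either amplicon. ScaI-HF does cut in this mix at room temperature.

Next, give about 140 ng of yeast DNA 15 minutes on the bench with 5.5 U of ScaI-HF in 22 µL of 1× supermix. Load a gel with this reaction, untreated DNA and a digest in the enzyme's supplied buffer. The high-molecular-weight band should give way to the digested pattern. If either the map or the gel rules ScaI-HF out, put another suitably placed enzyme through the same test.

Drop HindIII-HF, validate its replacement in ddPCR with blanks and a fresh standard, and then run the twelve strains.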